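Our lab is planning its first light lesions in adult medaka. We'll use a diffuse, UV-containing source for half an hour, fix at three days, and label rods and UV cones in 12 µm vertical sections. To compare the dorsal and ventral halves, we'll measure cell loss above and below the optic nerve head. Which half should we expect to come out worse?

That may depend on your dividing line, which is a recognisable structure with no guarantee of being central. A boundary set towards one end hands some of that end's half to the other side, along with any damage it contains. For a narrow lesion, this can decide the whole comparison.

In pigmented zebrafish, the nerve is ventral enough that a band of rod loss lying mainly in the ventral half scores as dorsal. UV cone loss really does extend farther dorsally. I can't assume either pattern in medaka, but if their nerve is also ventral, I would suspect an exaggerated dorsal share, and possibly a reversed answer for rods.

Define your halves by measurement. Trace the entire retinal arc, bisect its length, and mark the nerve only for reference. Locate the lesion borders separately for rods and UV cones, judging against matching positions in unexposed fish, and give each subtype's extent on either side as a percentage of the half-arc. On your first sections, plot those borders with both landmarks. Any damage between nerve and midpoint is what the original plan would have misassigned.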